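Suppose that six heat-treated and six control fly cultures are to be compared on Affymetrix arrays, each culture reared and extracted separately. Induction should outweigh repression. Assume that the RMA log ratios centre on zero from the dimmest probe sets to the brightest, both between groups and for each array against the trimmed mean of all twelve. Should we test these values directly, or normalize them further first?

Pseudoreplication is a common objection, but separate rearing and extraction make each culture its own replicate. The excess of induced genes is more interesting. Unbalanced responses seem especially prone to leave intensity-dependent skew after RMA, and this can fill a list with small, spurious changes.

To do harm, however, the skew must carry the bulk of genes away from zero somewhere along the intensity range. A departure between groups creates false hits, whereas departures that differ among replicates inflate variance and conceal true ones. The case as stated excludes both, since it describes flat M-versus-A plots for the groups and for every array. A correction curve would lie almost on zero, and subtracting it would achieve little.

We therefore test the RMA values directly, with the usual moderated t-tests and FDR adjustment.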